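In laser-wounded cultured human myotubes with partial annexin-A6 knockdown (about 60%), short FM1-43 dye recordings often fail to show whether a cell has resealed. Expect roughly half the traces, depending on your cut-offs, to creep upward or plateau very high. Yet expect about two thirds of wounded knockdown myotubes to detach within an hour, against about a tenth of wounded controls. Counting only clear dye failures therefore risks understating the effect. This holds in one immortalized line with one shRNA, and results differ between labs, so check it in your own cells.

The ambiguous traces may reflect cell-to-cell differences in residual protein, or variable wounds. Missing cells may have died from failed repair, but weak adhesion or off-target effects could also explain the loss. Detachment is thus no proof of failed resealing, and some knockdown myotubes reseal normally.

A workable addition to dye recording is to score which wounded cells stay attached.

1. Compare fusion in knockdown and scrambled-shRNA myoblasts. On limited evidence, transducing annexin-A6 shRNA before differentiation prevents myotube formation. If fusion is impaired, transducing about 8 hours into differentiation works. Measure knockdown by immunofluorescence, because blots include unfused myoblasts.
2. Map target myotubes and unwounded neighbors on gridded glass in both groups.
3. Wound at a laser dose that most controls survive. One 1.3-second two-photon scan of 1 square micrometer, at 820 nm and 110 mW in 2 mM calcium, works.
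4. In dye recordings, report low plateaus as repaired, large continuing rises as unrepaired, and the rest as undetermined. To set the boundaries, start by comparing your own controls with and without calcium.
5. One hour after wounding, score every mapped cell as attached or missing. A missing cell is an outcome and must not be excluded. Compare the fraction of wounded cells lost between groups across independent experiments.

Before calling the loss a repair defect, check that unwounded neighbors stay attached, stain the remaining cells for viability, and see whether unrepaired traces predict loss. Confirm specificity with a second shRNA or a rescue. The pattern isn't established for other repair proteins, full knockouts or primary myotubes, so run these checks there too.

If traces separate cleanly, dye alone may suffice. If unwounded cells detach or dead cells stay attached, do not rely on attachment. If traces are ambiguous and the extra loss requires wounding, report one-hour loss and viability alongside all three dye categories.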